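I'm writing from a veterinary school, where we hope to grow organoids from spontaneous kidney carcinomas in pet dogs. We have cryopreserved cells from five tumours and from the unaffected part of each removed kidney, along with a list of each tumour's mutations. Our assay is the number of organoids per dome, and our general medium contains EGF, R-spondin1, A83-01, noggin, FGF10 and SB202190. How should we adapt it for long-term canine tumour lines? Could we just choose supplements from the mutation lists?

Organoid counts reveal a selective medium only when tumour and normal cells are measured under the same conditions. That matters because normal epithelium in a tumour digest can eventually dominate it.

Mutation lists are an unreliable shortcut. Adult human renal carcinomas usually require EGF even when VHL loss suggests otherwise, yet they tolerate losing A83-01 and R-spondin1, both of which aid normal kidney. Make keeping EGF and dropping that pair your leading candidate, but test it, since dogs may differ.

Thaw both tissues from each dog and seed matching cell numbers into complete medium and into variants missing a single supplement. Two weeks later, express each count as a fraction of that sample's count in complete medium. The best omissions leave the tumour near one while pulling the unaffected kidney well below it. Watch for altered architecture too.

Next, combine those omissions and confirm growth through repeated passages, as individually dispensable supplements may be needed jointly. Finally, check histology and copy number against each original tumour, and monitor its mutations. Dwindling allele fractions point to normal overgrowth.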